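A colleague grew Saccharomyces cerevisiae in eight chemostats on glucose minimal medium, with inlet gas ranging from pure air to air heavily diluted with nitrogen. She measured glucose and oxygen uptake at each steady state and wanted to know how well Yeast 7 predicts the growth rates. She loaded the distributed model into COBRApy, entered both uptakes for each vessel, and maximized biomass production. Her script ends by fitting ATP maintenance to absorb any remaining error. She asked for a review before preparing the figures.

Using both uptakes is right, since glucose alone gives predictions that rise linearly and miss the shift to fermentation. However, the script needs one more constraint. Yeast 7 contains a mitochondrial aspartate transport reaction, r_1117, that lacks known literature support. The optimizer runs a loop through it that inflates growth at high glucose-to-oxygen ratios, probably by supplying energy without respiration. The vessels on pure air can therefore look fine while those on the leanest gas are overpredicted. Fitting maintenance would spread that error into the sound predictions.

I recommend revising the script in this order.

1. Keep glucose exchange, r_1714, and oxygen exchange, r_1992, at each vessel's measured values, with uptake entered as negative.

2. Set `model.reactions.get_by_id("r_1117").bounds = (0, 0)` for all eight vessels. This is the change that matters most. Leave the genuine aspartate-glutamate exchanger open.

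3. Maximize growth with and without the block. Plot predicted minus measured growth against glucose uptake divided by oxygen uptake. The excess at high ratios should shrink, while predictions that were already good should barely move.

4. If an excess remains, take the worst vessel, hold growth at its optimum, and minimize the sum of absolute fluxes with `cobra.flux_analysis.pfba(model)`. Look for internal fluxes far above substrate uptake and for unusually large exchanges. A loop that survives minimization is probably supporting growth.

5. Compare each reaction in that loop with its protein's documented function. Block unsupported reactions one at a time, rerunning every vessel after each change.

6. Only then fit maintenance or rescale, since neither can repair a network error. Report slope and residuals alongside correlation, which ignores errors of scale.

The conclusions should cover only cultures that receive some oxygen, because this correction has not been tested anaerobically.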